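About once a second, the chloride channel mutant CLC-0 Y512A can shut a slow gate that supposedly stays open. Anyone using it to study the channel's other, faster gate may count these closures too, and underestimate how readily that gate opens.

Similarly, diluting radioactive amino acids is supposed to stop trypanosomes from labelling new protein. Some lines carry on, possibly from an internal reserve, so the labelled protein seems to leave too slowly. The mechanisms differ, but each measurement trusts an incomplete shutdown.

**Exercise**

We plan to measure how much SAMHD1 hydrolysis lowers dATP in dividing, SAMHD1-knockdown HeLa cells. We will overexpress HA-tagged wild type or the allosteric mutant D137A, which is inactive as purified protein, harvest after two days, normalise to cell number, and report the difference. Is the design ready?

**Solution**

The reference is a small alteration treated as total loss, and whatever activity survives will contaminate it. Like the channel mutant, D137A keeps the relevant machinery, here its catalytic site. Like continued labelling, continued hydrolysis would mask the change being measured, making wild type look weaker.

In 293T cells, overexpressed D137A can leave dNTPs between empty-vector and wild-type levels. Findings vary among laboratories, and in HeLa cells this is a suspicion to test. Add empty vector and the catalytic mutant D207N, with all proteins equally expressed. Compare D137A with both across independent transfections, allowing for partial depletion. Use D207N as the null once you have confirmed that it matches empty vector.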